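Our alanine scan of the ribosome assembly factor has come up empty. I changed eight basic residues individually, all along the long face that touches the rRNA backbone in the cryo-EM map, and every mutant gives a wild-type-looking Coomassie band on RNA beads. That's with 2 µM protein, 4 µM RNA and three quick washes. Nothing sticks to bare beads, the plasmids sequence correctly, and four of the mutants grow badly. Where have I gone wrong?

Your assay is probably saturated, and single alanines may remove too little from such a long interface. The remaining contacts can keep a band near wild type even when the mutant grows badly. This doesn't hold for every protein, so measure the affinities.

At 4 µM RNA, a 10 nM binder and a mutant thirtyfold weaker both give nearly complete binding, and quick washes may not separate them. Titrate protein against about 1 nM labelled RNA by anisotropy or gel shift, starting with wild type and the four poor growers. For a quicker look, repeat the pull-down at 150, 300 and 500 mM salt, which should release weakened mutants first, though modest defects may stay hidden.

If the titrations match, try clusters of two or three, or glutamate substitutions, and check folding by thermal melt.

The growth defects suggest you've picked useful residues. Confirm normal expression by western, then check pre-ribosome association on sucrose gradients, since they could affect positioning or protein contacts on the particle without changing affinity for naked RNA.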